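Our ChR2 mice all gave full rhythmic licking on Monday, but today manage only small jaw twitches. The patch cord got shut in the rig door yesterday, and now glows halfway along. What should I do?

The door almost certainly cracked the fiber, so replace the patch cord. The glow is light escaping at the break, leaving enough at the implant for a twitch but too little to drive licking.

1. Switch off the source and remove the cord, since leaking laser light is an eye hazard. Tape won't restore transmission, and turning up the power gives output that changes as the cord bends.
2. Fit a spare with the same core diameter, numerical aperture and connectors. Clean the ends with lint-free wipes and isopropanol.
3. Measure both cords at Monday's settings. A much lower reading from the damaged one confirms the fault. Use continuous light, since most meters average pulses.
4. Set the new cord to your previous tip power. If you never logged it, start a little below Monday's setting and work up.
5. Test one reliable mouse with Monday's pulse train. Licking should return immediately.

If the new cord also reads low, check the source coupling and rotary joint, which may have been tugged. If power is normal but twitches persist, replace the mating sleeve and make sure the ferrules touch.

Without a spare, borrow one or postpone, and exclude sessions run since the accident. Order two, and clip the replacement clear of the door.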